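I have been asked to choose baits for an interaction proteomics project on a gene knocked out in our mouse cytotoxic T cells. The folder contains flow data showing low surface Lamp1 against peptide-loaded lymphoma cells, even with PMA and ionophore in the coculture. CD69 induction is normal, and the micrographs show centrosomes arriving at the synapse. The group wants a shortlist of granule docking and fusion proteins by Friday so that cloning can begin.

My shortlist will only be useful if the defect really lies in the granule machinery. Do I know that? The drugs get around TCR signalling, but alone they can give strong CD69 with modest secretion. The extra secretion that targets elicit still needs integrins. Cells lacking talin could produce this entire folder, including the micrographs, and would have normal surface LFA-1 too. I could spend months cloning the wrong baits.

First I need the missing comparison. I will stain both genotypes for Lamp1 and CD69 after 90 minutes with nothing, drugs, loaded targets, or drugs and targets. I will start at 10 ng/mL PMA and 1 µM A23187, titrate peptide, and include 10 µg/mL LFA-1-blocking antibody beside its isotype control.

Lamp1 with both stimuli minus Lamp1 with drugs alone estimates what the target contributes. If only that shrinks, I suspect contact. If the drugs-only response falls, I suspect secretion, provided controls rise clearly above background. I must verify that baseline and the antibody's effect here, since results differ between labs.

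Next I will count conjugates, because our pictures show only cells that managed to attach. I will mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, resuspend in 2% paraformaldehyde, and divide double-positive events by all T cell events.

Then I will compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1. The ligands must share a bead. A missing boost would implicate LFA-1, and I would follow it with ICAM-1 adhesion and DNA tension probes, since binding and pulling can fail separately. A distinct role for force is less certain.

I should also stain our targets for ICAM-1. Without it, ineffective blockade would leave other integrins open.

Granule baits can go ahead if contact proves intact. Friday's note will say that bypassing proximal signalling does not restore degranulation, and that adhesion, delivery and fusion all remain candidates.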